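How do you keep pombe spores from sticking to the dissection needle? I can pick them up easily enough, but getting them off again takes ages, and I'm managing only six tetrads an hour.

My best bet is a dirty or chipped needle, with dry agar next. Spores come off in the film of water between tip and plate, so you need a clean, flat face and a good meniscus. Try these in order:

1. Clean the tip. Dip it in water, then 70% ethanol, and drag it gently through clear agar. Repeat the drag between tetrads to shed sticky ascus debris.
2. Use sideways motion. Touch down until the meniscus appears, slide a little and withdraw. If the spore clings, tap the bench or manipulator lightly with the tip still touching.
3. Try a fresher plate. Use level YES with 2% agar, dried for only a day or two, and change plates if release worsens during the session.
4. Let the asci fall apart first. Lay out intact asci from a two to three day cross, then leave them for 3 to 5 hours at 36°C, or overnight at 18 to 20°C for temperature-sensitive strains.

If the contact ring is lopsided, or spores stick even on fresh agar, realign or replace the needle. A quick trial on a colleague's microscope with your plate will tell you whether the needle is at fault.

Meanwhile, carry all four spores together and drop them along the row. Once just one remains on the tip, you can tap freely.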